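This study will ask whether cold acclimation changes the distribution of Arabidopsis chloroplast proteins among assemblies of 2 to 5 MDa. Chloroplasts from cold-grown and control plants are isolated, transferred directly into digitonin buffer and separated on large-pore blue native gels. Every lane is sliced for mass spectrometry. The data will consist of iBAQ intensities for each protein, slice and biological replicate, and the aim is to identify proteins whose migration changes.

We will analyse the digitonin profiles in the standard way. Extraction with SDS becomes necessary when chloroplasts have been cross-linked beforehand with DSBU and therefore resist mild detergents. Ours go straight from isolation into detergent, so that obstacle is absent, and SDS would dissociate their unlinked complexes.

We will retain the Coomassie-based gel conditions, align lanes using known complexes and normalize for loading. After confirming that established subunits comigrate, we will compare each protein's share of signal at 2 to 5 MDa between treatments, reporting shifts that are consistent across replicates.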